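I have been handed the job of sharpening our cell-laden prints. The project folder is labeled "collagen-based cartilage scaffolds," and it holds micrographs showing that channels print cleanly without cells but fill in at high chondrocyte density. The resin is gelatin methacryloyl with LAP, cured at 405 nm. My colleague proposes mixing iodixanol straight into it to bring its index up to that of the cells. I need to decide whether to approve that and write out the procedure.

A hasty review would reject this plan on seeing "collagen" beside "iodixanol," and would move the iodixanol to a soak after printing. That would leave the cells scattering light during exposure, which is the very thing I need to fix.

When does that worry apply? Unmodified collagen I sets at 37°C by assembling into fibrils, and a few percent iodixanol can block the assembly. Our resin is gelatin methacryloyl, which cures through covalent bonds formed under light. It has no fibril assembly step to block. I will approve the premix and proceed as usual.

1. I will estimate the dose from index ≈ 1.335 + 0.0016 × percent iodixanol. A target of 1.37 gives about 22% w/v. The gelatin raises the index too, so I may need less.

2. I will make small batches at and below that concentration, keeping polymer and LAP at their usual final levels and the mixture isotonic. With a 60% stock, 22% takes about 0.37 mL per milliliter of finished resin, counting the volume of the cell suspension.

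3. I will read each batch on the refractometer at printing temperature and choose one between 1.37 and 1.375.

4. I will gently mix in the chondrocytes, keeping the resin shielded from light.

5. I will print the channel pattern at several doses around our present 405 nm setting, since a changed formulation can shift the best exposure. A print with the same cell density and no iodixanol will show me whether the channels have improved.

6. I will wash out the uncured resin with warm medium, let the prints equilibrate, and then measure channel width and stiffness. Values taken straight off the printer may not hold after a day in medium.

7. I will check viability after printing and again after a few days of culture.

If the channels are open and the cells are healthy, my colleague's recipe becomes our standard.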